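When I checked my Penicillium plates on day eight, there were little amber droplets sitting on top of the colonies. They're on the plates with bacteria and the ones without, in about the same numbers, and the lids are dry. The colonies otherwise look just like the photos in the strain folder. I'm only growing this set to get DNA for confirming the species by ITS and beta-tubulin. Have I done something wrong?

No, those droplets are normal. They're exudate, also called guttation, which many Penicillium species produce as the colonies mature, and amber is a common colour. Since they appear equally with and without bacteria and the colonies match the reference photos, there's no reason to suspect a problem. They won't affect your identification.

Go ahead and extract from a plate without bacteria. Scrape roughly 20 to 50 mg of the young, pale growth at the colony margin, taking as little agar as you can and avoiding the droplets and heavily sporing centre, because pigments can inhibit PCR. Work in a biosafety cabinet to contain the spores. Bead-beat or grind the material well, then use your usual fungal or plant kit, or a CTAB prep.

The standard primers are ITS1 or ITS1F with ITS4, and Bt2a with Bt2b for beta-tubulin. Annealing at 55°C suits both, and you should get bands of roughly 600 and 450 to 500 bp respectively. If the extract is tinted or won't amplify, try it diluted tenfold before extracting again.

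Sequence both directions and compare against type-strain sequences, giving more weight to beta-tubulin, since closely related Penicillium species often share an ITS sequence. Take a quick photo before you scrape, too, as exudate colour is a useful detail for the strain folder.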